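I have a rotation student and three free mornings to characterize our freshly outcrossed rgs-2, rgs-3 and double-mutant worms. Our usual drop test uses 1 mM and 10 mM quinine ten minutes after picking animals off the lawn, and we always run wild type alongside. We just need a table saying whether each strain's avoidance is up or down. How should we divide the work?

Spend each morning running all four strains at 10, 30, 45 and 60 minutes off food. At ten minutes you could write "down" for mutants that later become hypersensitive. Moving everything to 30 minutes would still mislead, because the singles switch around then and the double needs 45 to 60.

Have the student stagger transfers, using new worms for each time, while you score reversals within four seconds of drop contact. Test buffer and both doses. Fourteen worms per condition each morning clears the minimum of 40, although differences will remain uncertain by about 20 percentage points. Add sessions if that will not fit.

Wild-type avoidance fades too, so subtract its fraction from each mutant's at the same time and dose. Plot those differences, test for a genotype-by-time interaction, and go longer if they are still rising. Look for recovery at 10 mM and excess responding at 1 mM.

Give your table columns for dose and time. My timings have limited support, so verify your chosen routine waits on another batch.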